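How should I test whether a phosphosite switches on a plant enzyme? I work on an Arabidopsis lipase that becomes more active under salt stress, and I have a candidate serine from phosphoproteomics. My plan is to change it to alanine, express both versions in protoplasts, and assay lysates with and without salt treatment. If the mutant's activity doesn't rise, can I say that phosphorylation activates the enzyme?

First measure whether the mutant works without salt. If the substitution kills the enzyme, it will ignore salt regardless of how activation normally happens.

Sequence the whole construct, then assay untreated protoplasts carrying mutant, wild type or empty vector, and blot for expression. Subtract the vector activity and compare at matched protein levels.

Alanine is the right default, but it can have exceptions. At Ser-505 of mammalian phospholipase D1, it seems to destroy basal activity, though that claim is thinly supported. The mutant to use there is S505Q, which keeps basal activity while blocking phosphorylation by AMPK and activation by glucose deprivation.

If independent clones of your alanine mutant are inactive despite normal expression, try glutamine, assayed alongside alanine in the same way. It isn't established that this helps in other enzymes, so let the measured activity choose.

Keep alanine if it matches wild type, and switch only if alanine fails and glutamine preserves activity. Then confirm that your chosen mutant blocks the phosphorylation, and run the salt comparison.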